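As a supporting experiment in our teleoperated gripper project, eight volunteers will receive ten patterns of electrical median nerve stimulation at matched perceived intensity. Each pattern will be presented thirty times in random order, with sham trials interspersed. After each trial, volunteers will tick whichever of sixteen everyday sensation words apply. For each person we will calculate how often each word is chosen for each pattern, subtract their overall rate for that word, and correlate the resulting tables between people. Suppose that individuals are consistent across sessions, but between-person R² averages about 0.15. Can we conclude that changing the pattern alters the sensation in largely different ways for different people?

An R² of 0.15 corresponds to a correlation of about 0.4, so the tables share something, though not much. I need to know what could keep that figure low apart from different sensations.

Noise is the first candidate. Thirty trials give a standard error of at most about 0.09 on each proportion, and individuals repeat themselves across sessions. Provided that consistency holds for the centred tables, noise is unlikely to explain most of the disagreement. Random order spreads adaptation across patterns, shams reveal guessing, and intensity matching limits differences in strength, although it also restricts my conclusion to sensation quality.

Then there is the word list, which makes each person translate a sensation into their own vocabulary. Everyday words fit nerve stimulation loosely. Suppose two people feel exactly the same change as the pattern varies, but one calls it buzzing and the other tingling. Each would be perfectly consistent, yet their changes would land in different columns and correlate poorly.

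Does subtracting each person's overall word rate fix that? It removes a general fondness for ticking a word, but it cannot move an effect from one column to another. The correlation still assumes that a word means the same thing to everyone, and nothing in the design establishes that. Shared sensations with different labels and truly different sensations both predict my result.

The existing data can partly separate them. For each person I can compute the distances between the ten patterns' word profiles, giving 45 values unaffected by swapping labels, and compare these between people against their own session-to-session agreement. If people agree about which patterns feel alike, vocabulary remains a strong explanation. If they reliably disagree, the case for perceptual differences becomes much better.

As it stands, the conclusion runs a substantial risk of mistaking word choice for sensation. I would report only that pattern-related descriptions are stable within people and differ between them, and run the distance comparison before claiming more.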